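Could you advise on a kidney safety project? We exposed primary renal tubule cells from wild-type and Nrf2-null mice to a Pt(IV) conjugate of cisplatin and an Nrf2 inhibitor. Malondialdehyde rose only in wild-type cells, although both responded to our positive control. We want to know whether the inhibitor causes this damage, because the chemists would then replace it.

Measure uptake and release in both genotypes before changing the molecule. Nrf2 loss may slow the reduction that frees both payloads, so platinum could still be responsible. At several times, quantify total cellular platinum, plus intact conjugate and liberated inhibitor by LC-MS. Include dose-matched cisplatin, which bypasses reduction. Equal uptake with lower release shows impaired activation, while matching uptake and release support Nrf2 dependence. Your positive control only excludes a ceiling, and glutathione levels cannot decide, since protein cysteines can reduce Pt(IV). Findings vary among laboratories, so test your own conjugate.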